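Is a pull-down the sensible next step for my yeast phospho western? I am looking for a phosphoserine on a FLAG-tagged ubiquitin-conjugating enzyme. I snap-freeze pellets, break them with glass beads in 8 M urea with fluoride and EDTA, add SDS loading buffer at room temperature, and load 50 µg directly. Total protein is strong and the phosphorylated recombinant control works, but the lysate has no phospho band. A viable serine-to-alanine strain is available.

Yes, go ahead and enrich. A strong total band with a blank phospho lane can be an extraction artifact when cells have been heated in SDS, and then the first job is a comparison with unheated bead lysis. Your samples are already bead-lysed in urea and reach the gel without heating, so that explanation does not apply. Low abundance is a reasonable next suspect.

1. Grow the tagged strain, the tagged alanine mutant and an untagged control under identical conditions. Harvest quickly and freeze the pellets.
2. Lyse as you do now, preparing a few milligrams of protein from each. Clear the extracts and save some of each as input.
3. Dilute the urea to below about 1 M, or lower if your resin requires it, with cold Tris-buffered saline containing Triton and both phosphatase and protease inhibitors. Concentrated urea would damage the capture antibody.
4. Bind to anti-FLAG resin for about two hours at 4°C, then wash three times with inhibitors present.
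5. Elute in a small volume with FLAG peptide, and add loading buffer as usual.
6. Run inputs and eluates alongside phosphorylated recombinant protein and an excess of the unphosphorylated form. Probe for both the phosphosite and total protein, checking that the eluate really contains much more enzyme than the input lane.

A convincing band will run at the tagged protein's position and be missing from the alanine mutant, the untagged eluate and the unphosphorylated standard. Its disappearance after phosphatase treatment adds support, but wash the inhibitors out before trying that.

If the enriched sample is still blank, add tagged, phosphorylated recombinant protein before lysis to see whether its signal survives the whole procedure. With good recovery, move on to other growth conditions or cell cycle stages. Report any remaining negative as phosphorylation not detected under the conditions tested.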